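A microscopist naturally assumes that dividing two signals from one dye cancels fading. With the calcium indicator Fura-2, however, the signals can decay at unequal rates. Their ratio then slides up or down, making a cell's recovery look slower or faster than it is.

A urine analyst expects a similar cancellation when dividing by total solute concentration. But a background signal doesn't dilute after a drink. If solutes fall fourfold, that unchanged signal appears to quadruple. Each method assumes that two quantities move in step when one can move alone.

**Worked case**

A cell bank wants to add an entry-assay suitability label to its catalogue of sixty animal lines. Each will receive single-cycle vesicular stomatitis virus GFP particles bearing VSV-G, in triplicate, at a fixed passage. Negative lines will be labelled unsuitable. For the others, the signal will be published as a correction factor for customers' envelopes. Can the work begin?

One measurement is being trusted to track many others, and wherever it falls alone, corrected values will be too high. VSV-G stands where total solutes stood: it reflects support for the core, but also its own entry efficiency. Customers could get inflated scores, and useful lines could be rejected. Drift can be extrapolated from a baseline, but differences between lines must be measured.

The plan should change first. A VSV-G-resistant line can be efficiently infected through another glycoprotein, probably because only VSV-G entry is blocked, although the evidence covers few lines and replicating particles. Add a broadly active envelope using a different receptor, and dose-matched envelope-free controls. Label a line suitable if any envelope on that core reproducibly exceeds background, including a customer's. Mark the remainder unresolved, and publish separate envelope results instead of a correction factor.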